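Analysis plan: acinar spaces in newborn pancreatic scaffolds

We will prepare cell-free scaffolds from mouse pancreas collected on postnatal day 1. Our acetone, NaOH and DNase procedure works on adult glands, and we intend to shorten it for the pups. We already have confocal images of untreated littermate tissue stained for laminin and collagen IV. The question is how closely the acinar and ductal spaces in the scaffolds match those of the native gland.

Shortening the adult procedure will not be sufficient. Even brief, dilute NaOH leaves newborn matrix dense and its basement membranes broken, probably because it needs its cells for support. We will therefore crosslink each gland while it is intact, before any solvent, detergent or hypotonic lysis. We will use the carbodiimide EDC, which links carboxyl groups to amines and is thought to remain outside intact cells. Aldehydes would also fix the cell contents.

All steps will be agitated, and thorough ultrapure water rinses will follow each of the first four.

1. Fresh glands will spend 5 minutes at room temperature in newly prepared 5 mM EDC hydrochloride (0.96 mg/mL) in 0.1 M MES, pH 4.7, without Tris or EDTA.
2. They will pass into acetone for 2 hours, with one change halfway.
3. They will stay in 10 mM NaOH only until fully transparent, roughly 20 minutes.
4. We will digest them with about 500 U of DNase I for 2 hours at 37°C.
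5. We will wash them for three days in PBS with penicillin and streptomycin, then equilibrate them in medium for 4 hours.

The analysis will compare native glands, crosslinked scaffolds and scaffolds made without EDC. In sections and whole mounts, we will assess whether acinar and ductal spaces are open and whether laminin and collagen IV form continuous outlines. Positive staining alone will not count as success, since collapsed scaffolds also retain these proteins.

Scaffolds must also lack nuclei, cytoplasm and E-cadherin. Residual E-cadherin could mean that cell-surface proteins have been bound to the matrix, and would prompt a milder crosslink.

Existing structural evidence is qualitative, so we will judge dimensions against our own native controls. We expect to lose most sulfated glycosaminoglycans, and we will make no claim about stiffness, which remains untested.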